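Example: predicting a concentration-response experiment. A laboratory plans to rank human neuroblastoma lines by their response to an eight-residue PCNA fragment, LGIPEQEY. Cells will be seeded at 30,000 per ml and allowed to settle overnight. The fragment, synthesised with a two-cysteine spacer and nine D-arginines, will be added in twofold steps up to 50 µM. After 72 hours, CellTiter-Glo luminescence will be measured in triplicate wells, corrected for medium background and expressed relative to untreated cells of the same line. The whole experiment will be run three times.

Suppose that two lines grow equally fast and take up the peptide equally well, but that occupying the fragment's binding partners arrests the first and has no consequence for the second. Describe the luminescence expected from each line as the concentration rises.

The first line should give a falling, roughly sigmoid curve against log concentration, while the second should stay close to 100% of its untreated control.

CellTiter-Glo measures ATP, which roughly tracks the amount of living cell material in a well. At low concentrations, few binding partners are occupied and both lines grow normally. As occupancy rises, the first line falls further behind its control, levelling off if arrest becomes complete within the range tested. That plateau lies above zero because arrested cells still contain ATP. As a rough estimate, if controls double twice in 72 hours, prompt arrest would leave 25% of their signal, or somewhat more if the arrested cells enlarge. The second line takes up and binds the peptide but keeps dividing.

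Could the arginine tag and spacer suppress both lines on their own? Cationic peptides can damage membranes, but to erase this contrast the carrier would have to kill or arrest most cells at doses no higher than those at which the fragment acts. Nine arginines on a short, acidic cargo make a poor lytic agent, particularly in ordinary serum-containing medium, and both lines take up the same load. A slight sag in both curves near 50 µM is possible, but it would leave their order unchanged.

With growth rate and uptake matched, the first line will rank as sensitive, and the second as resistant, with no IC50 reached.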